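Does a weaker signal mean that less is there? The RNA modification m1A is measured by the stops and errors it causes during copying. Two equally modified sites can give very different signals, perhaps because folding helps the enzyme pass one unnoticed. Assuming one site's detection rate at the other invents a difference. Sensitivity established in one setting need not carry to the next.

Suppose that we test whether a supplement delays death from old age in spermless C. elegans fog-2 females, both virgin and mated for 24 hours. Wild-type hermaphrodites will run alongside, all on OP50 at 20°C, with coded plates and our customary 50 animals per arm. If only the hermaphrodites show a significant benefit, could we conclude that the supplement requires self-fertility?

One group size is being trusted across different animals, which credits them all with the sensitivity of the original. Hermaphrodites are the well-detected site, with over 90% giving usable deaths. Females may give half as many, so an identical benefit could be missed and a requirement wrongly inferred. Extra sequencing cannot repair the RNA signal, whereas extra worms do restore power, although they leave selection bias.

Virgins can lose over half their number to vulval rupture, and only around 1% to wall desiccation. Brief mating all but ends rupture, yet can remove half through internal hatching. Before drawing a conclusion:

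1. Check these rates in a lifelong pilot, since evidence from other laboratories is mixed.
2. Plan on 40–45% retention, starting 100–135 females per arm for 45 deaths, with extras for failed matings.
3. Record each exclusion by day, cause and arm.
4. Compare the sizes of the benefits directly, then repeat with rupture and hatching counted as deaths.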